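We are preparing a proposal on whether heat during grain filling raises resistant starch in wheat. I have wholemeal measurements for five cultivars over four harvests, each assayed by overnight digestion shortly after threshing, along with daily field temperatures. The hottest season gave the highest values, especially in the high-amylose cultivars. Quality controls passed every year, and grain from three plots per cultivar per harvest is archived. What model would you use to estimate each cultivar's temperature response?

Before fitting anything, look up the pancreatic α-amylase lot used each year. A lot change can by itself double the resistant starch measured in wholemeal, with almost no movement in kit controls or purified starch. Because some flours respond more than others, it could mimic both a heat effect and a cultivar-by-heat interaction. If each harvest had its own lot, no model can separate them.

Mill the archived grain identically and reassay all plots on a dry-weight basis with one reserved lot, mixing harvests within runs. Carry normal and high-amylose reference wholemeals through every run alongside the controls. Expressing old values relative to a check cultivar will not substitute, since that ratio can also depend on the lot.

Next, repeat with a second lot, leaving other reagents unchanged. Fit log resistant starch against cultivar, temperature and their interaction separately for each lot, remembering that you have only four seasons. Build the proposal on patterns present in both fits, and disclose any disagreement. Little is known about how often lots differ, so your trend may still prove real.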